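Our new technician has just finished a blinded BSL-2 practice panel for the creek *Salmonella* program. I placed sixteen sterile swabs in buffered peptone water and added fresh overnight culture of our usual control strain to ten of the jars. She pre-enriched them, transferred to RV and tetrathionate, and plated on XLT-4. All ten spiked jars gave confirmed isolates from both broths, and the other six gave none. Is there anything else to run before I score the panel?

You can score it as it stands. Two negative broths are doubtful when a swab carries cells from surface water. Those cells sometimes fail in both RV and tetrathionate, possibly through stress, yet grow when the pre-enrichment is streaked directly onto XLT-4. Your swabs started sterile, and the only *Salmonella* they met came from a fresh laboratory culture. There is no water-stressed population for an extra plate to rescue, and the six negatives are exactly the jars you left unspiked.

Match her sheet to your key and count a jar as positive if either broth produced a confirmed isolate. Divide detected spikes by total spikes, which gives ten out of ten. Divide negative blanks by total blanks, which gives six out of six and shows no sign of carryover. Record the strain, media lots and incubation temperatures, then sign off the panel and autoclave the cultures as usual.

In her training record, describe this as correct transfer, plating and identification of a healthy strain. That is what the exercise was meant to assess, and it needs no further culture work.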